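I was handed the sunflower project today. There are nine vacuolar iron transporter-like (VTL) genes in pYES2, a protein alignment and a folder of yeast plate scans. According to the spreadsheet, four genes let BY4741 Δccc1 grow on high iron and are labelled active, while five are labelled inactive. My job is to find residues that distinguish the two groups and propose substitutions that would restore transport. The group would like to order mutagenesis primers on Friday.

Everything I would infer from the alignment depends on those five inactive labels, and they all come from BY4741. VTLs can fail there while rescuing the same deletion in DY150, which derives from W303. If even a couple of mine are mislabelled, I could spend months trying to repair proteins that already work. Picking fresh colonies would not warn me, since the host would be unchanged.

So the primers must wait. I will relabel those five as "no complementation in BY4741, inconclusive because rescue can depend on background" and request DY150 Δccc1 with its parent today. If nobody can send them, I can delete CCC1 in another W303 strain, allowing time to validate it.

I want all nine plasmids in the new mutant so that the classifications are comparable. I also need the parent with empty vector, the mutant with empty vector and the mutant with Arabidopsis VIT1. I will try to borrow a proven complementing VTL too, since VIT1 could work under conditions that hide a weaker protein.

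I will spot fivefold dilutions onto synthetic galactose plates without uracil, one set plain and one with 5 mM FeSO4. Everything must grow on the plain set. On iron, the empty-vector mutant must struggle while the positive controls grow, or I will adjust the dose. Anything consistently ahead of that mutant counts as rescuing, however far it trails the parent.

For whatever stays negative, I will lower the iron and look at protein accumulation and localisation. Even then, my label will only mean no rescue in yeast, because the protein might work in sunflower.

I should not assume that the labels will change. Support for the host effect is slight, and nobody knows its cause. Comparing my new plates with the old scans will show whether it applies here. Then I can group the sequences and choose residues.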